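Dear student,

How do you know that you've removed only what you meant to?

Virologists use a mutation to stop a horse virus's Rev protein from associating with itself, then ask whether it still exports RNA from the nucleus. The mutation also hinders Rev's localization there, so self-association looks more necessary than it is.

Similarly, Legionella lacking the export helper IcmS destroy part of the secretion apparatus itself as growth stops. Cargo that never needed the helper is stranded too. Each time, an unnoticed second loss is added to the first one's account. Now to your project.

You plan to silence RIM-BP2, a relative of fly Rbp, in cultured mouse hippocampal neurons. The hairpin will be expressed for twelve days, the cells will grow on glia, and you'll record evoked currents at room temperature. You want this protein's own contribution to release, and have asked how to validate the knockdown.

Your second loss could be the priming proteins and calcium channels, on which release depends as export depends on its apparatus. Their decline would make RIM-BP2 seem too important.

In fly larval motor neurons, sustained Rbp RNAi cuts unc-13 mRNA by about half, depletes its protein almost as well as direct targeting, and reduces cac and Rim. Shared regulation may be responsible. For mouse cells this is only a suspicion, but checking the target and predicted off-targets can't dismiss it.

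Measure Munc13-1, RIM1, CaV2.1 and CaV2.2 transcripts with your target on recording day, against a non-targeting hairpin. Use enough independent cultures to resolve a 30–50% decrease, and follow any drop with synaptic staining. If a partner falls, describe a combined loss until you've restored it and recorded again.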